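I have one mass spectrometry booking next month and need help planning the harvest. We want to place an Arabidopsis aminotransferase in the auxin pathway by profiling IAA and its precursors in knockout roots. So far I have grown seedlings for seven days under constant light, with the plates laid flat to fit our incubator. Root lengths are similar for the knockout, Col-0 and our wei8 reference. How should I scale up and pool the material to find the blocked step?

Settle the growth conditions before scaling up. Your wei8 reference looks normal, so you risk spending the booking on roots in which a weak biosynthetic defect barely shows.

1. Sow all three genotypes together on replicate MS plates containing 1% sucrose and 1% agar. Chill for three days at 4°C, then give two hours of light.
2. Grow them upright at 22°C, first for three dark days and then for four days under constant light. This is the decisive change.
3. Check root length, downward reach divided by length, and propidium iodide-stained tips. Col-0 should descend with intact meristems, while wei8 should wander and show degeneration.
4. If those controls overlap, try other orientations and schedules, and keep whichever separates them best. Support for the effect is narrow, so finish this check before ordering supplies.
5. Harvest under exactly those conditions. Weigh and snap-freeze pools from independent plates, and extract with labeled internal standards.

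Reduced IAA with an accumulating precursor would suggest a step to test enzymatically. Record tip condition too, since tissue loss can itself shift metabolites.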